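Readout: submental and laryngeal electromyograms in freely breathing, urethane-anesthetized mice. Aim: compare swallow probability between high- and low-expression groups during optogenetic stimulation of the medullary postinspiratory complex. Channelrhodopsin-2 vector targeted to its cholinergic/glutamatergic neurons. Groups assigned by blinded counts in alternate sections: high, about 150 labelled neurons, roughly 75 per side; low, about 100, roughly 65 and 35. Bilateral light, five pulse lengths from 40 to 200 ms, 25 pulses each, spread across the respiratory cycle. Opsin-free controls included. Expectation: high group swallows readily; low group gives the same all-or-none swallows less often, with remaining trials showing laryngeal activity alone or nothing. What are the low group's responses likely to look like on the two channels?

The expectation rests on swallowing being produced by a pattern generator that, once triggered, delivers a complete sequence. If the labelled neurons acted only as its trigger, having fewer would simply produce fewer swallows of the same form.

Several alternative explanations are adequately covered. Opsin-free controls address heating and light artefacts, spreading pulses across the cycle addresses respiratory phase, and both groups share the anesthetic.

The size of the input is less reassuring. The low group has two thirds as many neurons overall, but its weaker side has under half the high group's count. Bilateral light cannot recruit cells without opsin, so the drive is both smaller and lopsided. The stronger side, at 65 against 75, might suffice if one side can trigger swallowing, but nothing stated establishes that for this population. If summation across sides is needed, nearly every pulse could fall below threshold. Longer pulses would prolong firing without replacing the missing cells.

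What matters next is where that subthreshold activity goes. The postinspiratory complex participates in premotor circuits for the upper airway, and the predicted laryngeal-only responses already assume that its output can reach muscle without a swallow. There is no clear reason for that route to spare the submental muscles, which also serve non-swallow airway movements. Weak drive could therefore activate both recorded muscle groups without engaging the full sequence. Such responses would be absent from opsin-free controls, and a rule that counts activity on both channels as a swallow would misclassify them, inflating the low group's swallow probability.

The waveforms should help separate these outcomes. A true swallow has a fairly fixed duration, with submental activity leading to a later laryngeal peak. Activity that bypasses the generator should be smaller, more nearly simultaneous and tied to the light, tending to lengthen with the pulse.

On balance, the low group is likely to show few complete swallows, with many responses consisting of weak, graded, stimulus-locked activity that includes the submental channel as well as the laryngeal one, although the counts cannot fix the proportions. The comparison should proceed with these responses scored as a separate category, and with swallows identified by their match in shape and sequence to each animal's spontaneous or water-evoked swallows.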